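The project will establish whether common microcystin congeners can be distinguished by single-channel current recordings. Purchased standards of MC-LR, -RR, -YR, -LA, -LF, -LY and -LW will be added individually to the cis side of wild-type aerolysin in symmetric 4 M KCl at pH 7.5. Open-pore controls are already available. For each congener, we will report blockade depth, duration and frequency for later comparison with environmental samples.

A rushed analysis would take scarce events as evidence of weak capture, prompt a higher dose, and then report the distorted signals as congener signatures. In this pore, capture is efficient and residence can last hundreds of milliseconds. Surplus analyte produces blockades that have two levels and frequently remain uncleared.

Loading will therefore be limited to 25 nM for MC-LY and MC-LW and set at 50 nM for the other five. The whole library will be acquired at 160 mV, as MC-LF, -LY and -LW occupy the pore too long at 100 mV. Support for these concentrations is limited, so raw traces must pass inspection before any fitting. Stepping or sticking will lead to dilution, verification of the voltage and a new recording. A low rate of well-formed events will lead only to longer acquisition.

Each congener will contribute more than 500 events across three or more pores, with durations up to 10 seconds accepted. We will compute blockade as 100 × (I₀ − I)/I₀ from open current I₀ and blocked current I. Blockades will receive Gaussian fits, allowing two populations for MC-RR, and dwell and inter-event times will receive exponential fits.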